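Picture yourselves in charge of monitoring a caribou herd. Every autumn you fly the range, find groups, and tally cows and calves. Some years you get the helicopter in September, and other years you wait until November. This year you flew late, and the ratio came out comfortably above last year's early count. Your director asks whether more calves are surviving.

The detail that should catch your eye is the gap between those flight dates. You might think it strengthens the good news, since calves keep dying. But your ratio describes the animals you found. If mothers stay apart early in autumn and join conspicuous groups later, it can go up as the number of living calves goes down. Using the same observers won't help.

How much could this matter? In a growing herd, allow for something like ten extra calves per hundred cows each month, and in a declining herd perhaps little or none. Those are rough scenarios from one region, and the mechanism is unproven.

So get your own number. Regress past ratios on day of year and year, treating growth and decline separately, with random herd intercepts if you pool herds. Make sure date and year can be told apart. Multiply the daily slope by the gap between flights, and subtract that from the late ratio. Do it again at each confidence limit, even for a nonsignificant slope, and include sampling error. If the improvement could disappear, tell your director it hasn't been demonstrated.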